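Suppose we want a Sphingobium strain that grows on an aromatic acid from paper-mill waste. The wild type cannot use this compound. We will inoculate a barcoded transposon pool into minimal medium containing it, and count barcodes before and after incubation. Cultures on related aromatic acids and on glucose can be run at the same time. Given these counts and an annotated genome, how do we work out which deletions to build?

Start from the counts. A mutant that doubles g times multiplies its numbers by 2^g. Its fitness is roughly the log2 change in its share of reads, centered on the typical mutant. The expansion of the whole pool cancels, leaving fitness ≈ g − g(typical).

Here the typical mutant cannot grow, so g(typical) is about zero. Any mutant that accumulates doublings, however slowly, can score enormously. Simply deleting the winner therefore need not give a good grower.

Next, each mutant normally carries one insertion. The counts contain no test of two genes lost together, so a low score cannot exclude a useful partner. In a Ralstonia strain on glutarate, deleting the hugely enriched repressor gives very little growth, deleting a weakly enriched one gives none, and deleting both gives robust growth. That is established for one pair only, so growth on your aromatic acid must be checked directly. The procedure follows.

1. Screen the target, related acids and glucose control together.
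2. List regulators with positive target scores, however far behind the winner. A workable filter is fitness above 1 with a t-score above 4 on at least one test substrate.
3. Grow an in-frame deletion of the top hit beside wild type, in replicate, with the target as sole carbon source.
4. If growth is poor, choose a partner. One workable guide is strong enrichment on a related acid but not glucose, supported by neighboring catabolic genes or the targets of homologs.
5. Add that deletion even if it gives no growth alone. Compare the double, both singles and wild type for lag, rate and final density. Include related acids, since pool scores can miss costs.
6. If the double also fails, retest clones isolated from the enriched pool.

Keep a single deletion if it grows well enough on the substrates you need. Otherwise, test the double before discarding either gene.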